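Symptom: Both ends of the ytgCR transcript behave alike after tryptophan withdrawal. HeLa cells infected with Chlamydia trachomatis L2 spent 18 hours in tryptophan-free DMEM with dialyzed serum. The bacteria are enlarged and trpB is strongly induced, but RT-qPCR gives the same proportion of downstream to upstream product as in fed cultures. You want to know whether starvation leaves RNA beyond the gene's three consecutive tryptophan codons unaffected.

Probable cause: The shortage may be too mild. Withdrawal can induce trpRBA about 100-fold and cause persistence without producing polarity, the loss of downstream RNA. Residual host tryptophan may keep enough tRNA charged, although that explanation is unmeasured. Your starvation markers cannot validate this negative.

Remedy: Repeat with 120 µM indolmycin, which blocks tryptophanyl-tRNA charging, from 8 to 28 hours after infection. Use tryptophan-free medium because tryptophan competes with the drug. Run replete and tryptophan-free vehicle controls alongside, and confirm with titrated interferon-gamma.

With 95–105% efficient primers flanking the codons, compare 2^(Ct5′ − Ct3′) between conditions. Check specificity with similarly spaced amplicons in tryptophan-free groEL_1.

Verification: Accept a flat result only if a known polarity response, such as a fall in ytgD:ytgA, appears in the same RNA. Judge that fall against fed cultures, where ytgD is already at least fivefold lower. Evidence for the treatment difference is limited to one gene in L2, so check it using your vehicle arm. Meanwhile, report "no polarity detected under medium-only limitation."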